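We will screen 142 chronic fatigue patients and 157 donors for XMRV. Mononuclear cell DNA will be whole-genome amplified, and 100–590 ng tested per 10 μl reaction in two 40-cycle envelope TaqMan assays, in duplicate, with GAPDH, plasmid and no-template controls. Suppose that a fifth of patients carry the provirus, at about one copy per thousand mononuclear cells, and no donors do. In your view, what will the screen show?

The starting point is the number of targets per reaction. A diploid cell contains about 6.6 pg of DNA, so 100–590 ng represents roughly 15,000–90,000 cells. At one provirus per thousand cells, a well should receive about 15–90 copies if amplification preserves their proportion.

The plasmid standard differs from these samples in lacking a heavy human DNA background, and GAPDH is about two thousand times more abundant than the provirus. Neither control therefore proves sensitivity at low copy number, and 590 ng in 10 μl could cause some inhibition. However, 15–90 copies should cross threshold at roughly cycles 32–36. Losing them would take a suppression of about tenfold or more in both assays and both duplicates. Specific TaqMan assays ordinarily tolerate such backgrounds, so a modest delay is much likelier than a false negative.

Whole-genome amplification also needs examining, because it cannot restore a provirus absent from its input, and GAPDH would not reveal that loss. An input of 50 ng contains about eight copies and almost never misses. An input of 10 ng contains about 1.5 copies and misses roughly a fifth of carriers, while 1 ng would miss most. Ordinary inputs of 10 ng or more could therefore trim the count without erasing the difference between groups. Uneven amplification would add scatter, but should not systematically eliminate an integrated sequence.

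Under the stated supposition, the screen should detect the association, with up to about 28 of the 142 patients positive at late cycles and none of the 157 donors positive. Using at least 50 ng in the amplification step should recover nearly all carriers, whereas 10 ng would give roughly 20. With such inputs, an entirely negative screen would be strong evidence against the proposed prevalence and viral load.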